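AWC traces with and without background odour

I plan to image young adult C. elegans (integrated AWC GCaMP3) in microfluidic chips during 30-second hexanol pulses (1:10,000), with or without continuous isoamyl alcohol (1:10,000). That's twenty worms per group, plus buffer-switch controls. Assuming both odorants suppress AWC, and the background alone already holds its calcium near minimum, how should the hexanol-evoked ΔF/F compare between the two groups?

GCaMP3 fluorescence follows intracellular calcium, and AWC is an odour-OFF neuron. Its calcium falls when an odour arrives and rebounds, often overshooting, when the odour leaves. An inhibitory response is therefore visible only if there is some resting calcium signal left to lose.

The indicator itself binds calcium, so it could blunt or slow the responses relative to an unlabelled worm. However, both groups carry the same integrated transgene, and its kinetics are fast compared with a 30-second pulse. Buffering would have to nearly erase the control response to hide this contrast, which is unlikely for a sensor that readily reports AWC odour responses.

Under your assumptions, the hexanol-evoked ΔF/F should be clearly negative without background and much smaller, close to zero, with isoamyl alcohol. In buffer, expect a decline over the first several seconds, continued suppression during the pulse, and a positive transient on removal. With background, calcium has little room to fall, and the removal transient should also be weak or absent because isoamyl alcohol is still suppressing the cell.

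Take F₀ just before each pulse, average ΔF/F over a fixed window for each worm, and compare the twenty values per group, using the buffer switches to gauge flow artefacts. A flat trace in the background group would reflect a floor on the calcium response, and would not by itself mean that AWC has stopped detecting hexanol.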